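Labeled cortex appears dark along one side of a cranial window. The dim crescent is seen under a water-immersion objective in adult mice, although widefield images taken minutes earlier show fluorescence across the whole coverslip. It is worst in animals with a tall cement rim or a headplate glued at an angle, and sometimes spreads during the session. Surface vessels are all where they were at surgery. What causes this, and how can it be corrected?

The likeliest cause is an incomplete water column under the objective. Water wicks along the cement or drains off a tilted headplate, letting air in from one side, which explains why the crescent can grow. A tall rim or tilted window can also clip the objective's wide cone of light, but that shadow stays constant. Normal widefield fluorescence and unchanged vessels argue against lost labeling or tissue movement.

To tell them apart, raise the objective, check for bubbles, refill generously, and return to the same field. If the crescent clears, it was the water. If it persists and deepens as you approach the rim or focus deeper, it is clipping.

For water loss, seal a ring to the headplate with silicone elastomer and top up regularly with degassed, room-temperature water. For long sessions, use clear, bubble-free ultrasound gel, centrifuged briefly before use.

For clipping, tilt the mouse or objective until the coverslip is perpendicular to the optical axis. It is level when opposite edges focus at the same height. Check that the objective isn't touching the cement, and carefully trim the rim under anesthesia if needed. Otherwise, choose more central fields or a slimmer objective with a longer working distance.

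In future surgeries, set the headplate parallel to the glass and keep the cement low and sloping outward.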